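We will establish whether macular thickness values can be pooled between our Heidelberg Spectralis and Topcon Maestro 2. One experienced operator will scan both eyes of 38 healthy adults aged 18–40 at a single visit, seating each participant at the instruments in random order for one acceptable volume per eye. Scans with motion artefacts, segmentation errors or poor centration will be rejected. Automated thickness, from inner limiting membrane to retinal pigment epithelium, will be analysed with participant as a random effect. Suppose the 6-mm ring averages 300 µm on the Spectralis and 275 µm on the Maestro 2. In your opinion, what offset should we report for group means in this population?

The design suits the question, since each eye is measured on both instruments at one visit, order is randomised, and the model allows for correlation between fellow eyes.

With only one volume per eye, could repositioning and other scan-to-scan noise explain the gap? Repeat measurements on acceptable scans of healthy eyes typically differ by a few micrometres, and the outer ring averages many points over fairly flat retina. Even allowing a generous 5 µm standard deviation per scan and counting only 38 independent pairs, noise would contribute roughly 1 µm of standard error to the mean difference. It also favours neither instrument, so it cannot account for 25 µm. A systematic gap of this size is consistent with the two programs placing the outer boundary at different levels of the pigment epithelium complex.

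Report an offset of 25 µm for the 6-mm ring, Spectralis thicker, with the confidence interval from your model. To pool group means in healthy adults aged 18–40, add 25 µm to the Maestro 2 values for that ring.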